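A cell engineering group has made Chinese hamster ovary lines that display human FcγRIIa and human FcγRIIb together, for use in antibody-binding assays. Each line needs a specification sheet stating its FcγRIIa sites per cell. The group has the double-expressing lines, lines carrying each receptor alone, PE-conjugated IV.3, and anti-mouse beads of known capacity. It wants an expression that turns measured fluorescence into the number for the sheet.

Begin with what produces the light. Let a cell have A sites of FcγRIIa and B sites of FcγRIIb. IV.3 prefers the first but also binds the second. If it occupies fractions p and f of them, the calibrated signal is approximately

S = pA + fB + S₀,

where S₀ is background.

Counting requires p to approach 1, but the concentration that achieves this makes f appreciable. Dilution lowers p along with f. Subtracting background removes only S₀, and generic Fc block does not remove fB, because IV.3 recognizes FcγRIIb through its antigen-binding arms. The relative error at saturation is therefore fB/A. If B is ten times A, an illustrative f of 0.1 doubles the answer.

Since B differs among lines, f must be driven toward zero in every measurement tube. The procedure follows from these terms.

1. Hold A constant by keeping washed cells on ice in azide buffer.
2. Limit Fc-mediated binding with a validated Fc block, comparing staining with and without it.
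3. Suppress f with unlabeled anti-FcγRIIb 2B6 at 10 µg/mL for about 15 minutes. Choose the aglycosylated N297Q variant, whose Fc binds these receptors poorly.
4. Bring p near 1 by adding IV.3-PE without washing, at a concentration shown to saturate both cells and beads. Wash cold after about 20 minutes.
5. Stain beads at that concentration in each experiment, and fit log(capacity) = a + b × log(fluorescence).
6. Convert the stained cells to S and the fluorescence-minus-one control to S₀. Then A ≈ S − S₀.

List A as antibody-binding sites, since bivalent binding can undercount receptors up to twofold.

Laboratories have not consistently found the same cross-reactivity, so test the assumptions on these lines. Blocking should bring the IIb-only line near background and leave the IIa-only line unchanged. If IIb staining persists, titrate 2B6 upward.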